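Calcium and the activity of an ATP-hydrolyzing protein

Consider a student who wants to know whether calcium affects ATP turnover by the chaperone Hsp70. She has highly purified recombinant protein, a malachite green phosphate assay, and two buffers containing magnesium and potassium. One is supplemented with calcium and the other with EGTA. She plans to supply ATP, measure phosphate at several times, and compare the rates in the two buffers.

The first question is how many reactions contribute to the signal. Tissue fluids may contain several nucleotidases whose steps respond differently to the same ion. Among the enzymes released from bladder lamina propria, removing calcium with EGTA while retaining magnesium can make ATP disappear faster and prevent ADP from being degraded. That pattern has not been seen uniformly across laboratories, and anyone studying such a mixture should check it by supplying ATP and ADP separately.

Here the protein is purified Hsp70, which converts ATP to ADP and phosphate and goes no further. There is no downstream step to respond in the opposite direction, and each phosphate released represents one ATP consumed. The student's plan is sound, and she can carry it out in the standard way.

1. Match the buffers for pH, potassium and free magnesium. Adjust the pH after adding EGTA, and use phosphate-free reagents.
2. Prepare phosphate standards in each buffer, since buffer components can affect color development.
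3. Warm equal amounts of protein to 37°C and start replicate reactions with the same saturating concentration of ATP. Run protein-free blanks alongside them.
4. Withdraw at least five timed samples while less than about a tenth of the ATP has been consumed. Stop and develop them on an identical schedule, because ATP slowly hydrolyzes in the acidic reagent.
5. Subtract the blanks, convert absorbance to phosphate concentration, and fit a straight line against time.
6. Calculate turnover as the slope divided by the molar protein concentration. Express the calcium effect as 100 × turnover with calcium / turnover with EGTA, and give its uncertainty.

A value clearly below 100 indicates slower turnover in the calcium buffer, and one clearly above 100 indicates faster turnover. The comparison can be read directly, and a parallel series starting from ADP is unnecessary.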